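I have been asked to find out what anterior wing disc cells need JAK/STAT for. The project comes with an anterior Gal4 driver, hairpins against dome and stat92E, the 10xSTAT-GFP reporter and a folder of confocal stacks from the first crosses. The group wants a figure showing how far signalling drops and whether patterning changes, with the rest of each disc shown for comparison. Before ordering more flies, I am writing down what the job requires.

Reporter levels in the two halves of a disc are linked, because JAK/STAT limits production of its own diffusible ligand, Unpaired. Either hairpin will lift that limit anteriorly, and the surplus will reach posterior cells that can still respond. I should therefore expect a dim anterior beside an abnormally bright posterior, possibly with altered fates.

My biggest decision is the inhibitor. For a local block I want dominant-negative Dome, which lacks the intracellular domain and holds on to ligand. I accept that it may inhibit less strongly than RNAi.

Next comes the baseline. I need stage-matched discs with driver and reporter alone, processed alongside the experimental ones. For each compartment I will divide background-subtracted GFP by the mean for that same region in the controls. Dividing by a disc's own posterior would conceal the rise there and inflate the apparent knockdown.

For the RNAi discs, I then have three checks to make.

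1. I will follow upd by in situ hybridization from early to late third instar. Its broad distal domain normally resolves into five hinge spots, so I am looking for stronger, unresolved staining anteriorly. Separately, I will see whether stat92E mutant clones keep expressing upd in the pouch.

2. I will score the posterior for loss of the notum marker mirror and for ectopic Nubbin.

3. I will coexpress the truncated receptor with a dome hairpin directed at the intracellular region, which leaves the trap untouched. Any ectopic wings should vanish if escaping ligand causes them.

I won't use a posterior driver as a reciprocal control. Those cells need JAK/STAT to offset Engrailed's effects on survival and cycling, and the compartment would shrink badly.

I can predict the direction of the neighbour effect, but must measure its size and reach myself. None of this will show that Stat92E represses upd directly.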